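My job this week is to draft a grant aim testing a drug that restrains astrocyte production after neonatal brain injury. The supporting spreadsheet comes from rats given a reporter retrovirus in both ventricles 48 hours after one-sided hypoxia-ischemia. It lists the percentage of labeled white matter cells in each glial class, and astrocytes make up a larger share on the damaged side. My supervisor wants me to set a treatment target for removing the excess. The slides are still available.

These percentages come from descendants of whichever cells were dividing at injection. Injury probably removed many of those progenitors, despite sparing stem cells, so I expect a smaller labeled total on that side. The excess may therefore not exist. I will recount matched white matter regions, divide the damaged side's total by the opposite side's, and multiply by the fold change in astrocyte share. Only a product above one indicates extra labeled astrocytes. Tripling the share of a third as many cells adds none, and would point my aim toward the missing cells.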